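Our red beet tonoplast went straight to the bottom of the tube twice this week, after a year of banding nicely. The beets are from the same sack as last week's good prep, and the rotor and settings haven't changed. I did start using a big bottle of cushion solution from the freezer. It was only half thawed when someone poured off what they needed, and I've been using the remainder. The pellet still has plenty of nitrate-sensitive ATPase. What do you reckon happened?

Your cushion is almost certainly too dilute. When a sucrose solution thaws, the first liquid is concentrated syrup and the remaining ice is mostly water. Whoever poured from the half-thawed bottle took more than their share of the sucrose, leaving you a cushion too light to hold up tonoplast. The nitrate-sensitive ATPase in the pellet fits with healthy vesicles that simply sank through.

1. Thaw the remainder completely, mix it and check it on a refractometer against the recipe, remembering that Brix is weight per weight. Alternatively, weigh 10 mL at room temperature. Densities are about 1.08 g/mL for 20% w/w sucrose, 1.10 for 25% and 1.13 for 30%, and tonoplast usually bands around 1.10.
2. Make fresh cushion. The buffer and salts will have left with the syrup, so topping up the sucrose won't fully restore it. Add DTT and protease inhibitors on the day.
3. If the pellet is fresh or was promptly frozen, resuspend it gently in your usual loading medium and rerun it over the new cushion. It does need rebanding, because the denser membranes will have pelleted with it. It should be fine for blots and probably ATP hydrolysis, but I would use a fresh prep for transport, which needs tightly sealed vesicles.

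If the bottle reads correctly after mixing, you may have been drawing from its watery top layer, since thawed solutions stay stratified. Should fresh cushion also fail, check the density of the loading medium and look for a sharp interface before spinning, since a sample denser than the cushion will sink or mix into it.

In future, freeze the cushion in single-run aliquots, and thaw and invert each fully before use. Do tell whoever took the first pour, too, because their solution will be considerably stronger than the label says.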